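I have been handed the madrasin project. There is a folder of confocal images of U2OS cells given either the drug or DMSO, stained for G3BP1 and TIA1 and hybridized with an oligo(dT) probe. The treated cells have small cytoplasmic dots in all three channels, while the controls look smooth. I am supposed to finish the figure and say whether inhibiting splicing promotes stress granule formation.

Those three labels cannot identify stress granules. Madrasin puncta carry them yet lack eIF3b, eIF4B and RPS6, and resist cycloheximide and ISRIB. I'll stain for those proteins and separately try cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), with arsenite granules as my reference. Meanwhile, my dots are "stress-like granules".

Splicing inhibition actually suppresses canonical granules, but my controls have none to lose. I need vehicle and drug, each with and without arsenite (0.25 mM, final 30 min), scored for granule-positive cells. I'll include pladienolide B, since madrasin's dots may be unrelated to splicing.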